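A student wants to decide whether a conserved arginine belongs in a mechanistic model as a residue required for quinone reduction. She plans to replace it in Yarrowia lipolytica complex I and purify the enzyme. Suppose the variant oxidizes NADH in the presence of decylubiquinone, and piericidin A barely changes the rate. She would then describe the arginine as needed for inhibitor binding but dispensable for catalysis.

**Would that conclusion follow?**
No. The alternative dehydrogenase NDH2 can co-purify with Yarrowia complex I, and its piericidin-insensitive NADH oxidation makes inactive variants look active and resistant.

**What should she measure instead?**
She should assay variant and wild type with 200 µM deamino-NADH, with and without 1 µM piericidin A. Complex I accepts this donor and NDH2 uses it poorly, so the false rate largely disappears.

**What goes into the model?**
If the variant matches inhibited wild type, she should record the substitution as abolishing detectable activity and drop the inhibitor-binding claim.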